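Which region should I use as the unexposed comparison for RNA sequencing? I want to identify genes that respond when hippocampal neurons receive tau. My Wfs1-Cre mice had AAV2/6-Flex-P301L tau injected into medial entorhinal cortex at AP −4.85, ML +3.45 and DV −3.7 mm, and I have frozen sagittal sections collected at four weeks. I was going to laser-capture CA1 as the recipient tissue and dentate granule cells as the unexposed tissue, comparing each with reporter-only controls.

Most people would assign those regions from the wiring diagram, since Wfs1 neurons project to CA1 and reelin neurons to the dentate. With your coordinates, that could make your supposedly unexposed sample the main recipient. Wfs1-Cre gives CA1-selective spread at DV −3.3, but at −3.7 you should expect dentate tau and weaker CA1 labeling.

Before capturing anything, have someone map each injection's center and ventral extent without seeing the hippocampal signal. Stain neighboring sections for human tau, sampling from about 0.9 to 3.2 mm lateral. In both regions, count somata at least twice as bright as negative neurons in the same image and divide by area. Evidence for the depth effect is limited, so assign exposure from these measurements, and keep dorsal and ventral placements separate. Check transgene RNA in situ too, because CA1 expresses Wfs1 and can activate stray vector.

Your tissue may suit a study of dentate responses against the reporter controls. If you need a largely spared dentate, verify DV −3.3 with a reporter and prepare a new cohort.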